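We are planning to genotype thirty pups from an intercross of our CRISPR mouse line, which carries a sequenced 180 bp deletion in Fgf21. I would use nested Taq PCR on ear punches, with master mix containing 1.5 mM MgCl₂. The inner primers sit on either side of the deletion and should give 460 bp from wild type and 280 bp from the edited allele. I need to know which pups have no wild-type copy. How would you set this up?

Your primers flank the deletion, so the genotype comes from product length. Both alleles are supposed to amplify, and a 180 bp difference is easy to see. Your ordinary mix is the right choice.

Standard magnesium becomes a problem when a primer lies over the cut and has to reject an allele differing by only a few bases. Such alleles can amplify anyway, making a biallelic mutant appear to carry wild type. Your assay asks no primer to make that distinction, so lowering magnesium or pushing the annealing temperature would only risk losing yield.

Run both rounds at 1.5 mM MgCl₂ and the primers' normal annealing temperatures. Include wild-type DNA, a heterozygous parent and a water blank, and separate the products on 2% agarose beside a 100 bp ladder. Repeat any sample with an empty lane.

Call a lone 460 bp band wild type and both bands heterozygous. Keep the pups showing only the 280 bp band as your homozygous deletion animals.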